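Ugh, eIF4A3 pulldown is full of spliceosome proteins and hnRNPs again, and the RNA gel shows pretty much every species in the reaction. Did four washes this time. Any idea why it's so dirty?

My best bet is that you're pulling down whole RNPs, with some nonspecific sticking on top. eIF4A3 is a real spliceosome component, so spliceosomal proteins and intermediates are expected in mild buffer, and hnRNPs ride along on the RNA. Strong pre-mRNA recovery is more suspicious. More washes in the same buffer won't help much.

The quickest test is to run a no-tag or IgG control beside your IP, and split each for treatment with or without RNase A. Keep the untreated halves for the RNA gel, and compare each band with input.

- If the control is dirty too, you have bead binding or aggregates, which form readily during splicing incubations. Spin for 10 minutes at about 16,000 g, preclear, and use fewer beads, ideally magnetic and BSA-blocked. Bind for just an hour, and move to a fresh tube for the last wash.
- If the control is clean and RNase removes the extra proteins, they are RNA-tethered. For protein work, keep the digestion, since the EJC core protects its footprint and survives. For RNA work, try washes at 300 mM NaCl with 0.1 to 0.5% NP-40, going towards 500 mM if mRNA recovery holds.
- If the control is clean but every RNA comes down equally, suspect excess eIF4A3 binding indiscriminately, particularly if it's recombinant or overexpressed. Use three- to tenfold less, and try about 0.5 mg/ml heparin after splicing. Leave out AMP-PNP, which can clamp it onto RNA independently of splicing. An intronless substrate will reveal this background.

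Spliceosomal proteins that survive both salt and RNase, such as CWC22, may well be real partners. If you have a FLAG tag, peptide elution also leaves much of the bead background behind.

If what you want is assembled EJC, add 1% Empigen BB during binding and all washes. It removes eIF4A3's looser association with splicing complexes, while the core clamped on RNA survives without crosslinking. Compare mRNA yield with and without it, and don't count on keeping peripheral partners. Some intermediates can remain, since the EJC forms before exon ligation. You can also pull on Y14 or MAGOH instead, or follow eIF4A3 with a second IP against one of them. A glycerol gradient before the IP is the fallback for removing spliceosomes.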